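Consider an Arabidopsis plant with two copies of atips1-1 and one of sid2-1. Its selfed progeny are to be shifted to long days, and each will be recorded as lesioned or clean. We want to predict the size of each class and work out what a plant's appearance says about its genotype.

Plan for one quarter lesioned, and genotype the clean plants. Selfing gives zero, one or two suppressor copies with probabilities 1/4, 1/2 and 1/4. If those classes form lesions at frequencies a, b and c, the lesioned fraction is p = a/4 + b/2 + c/4.

Recessiveness would mean a = b = 1 and c = 0, giving 3/4. Here one sid2-1 copy prevents visible lesions, so b = 0 and p = 1/4. Double homozygotes therefore make up only (1/4)/(3/4), or one third, of clean plants.

For another suppressor or background, measure these frequencies in a small genotyped family before choosing the sowing size.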